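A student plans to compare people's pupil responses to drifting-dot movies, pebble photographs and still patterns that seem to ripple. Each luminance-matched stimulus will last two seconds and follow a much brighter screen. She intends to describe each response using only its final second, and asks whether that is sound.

**What should she change first?** She should plot from onset. Pupils constrict briefly to illusions while continuing to dilate to the other stimuli, and her window misses most of this.

**Would averaging both seconds fix it?** No, that blends the dip with its recovery. She should prespecify and report an early slope (400 to 650 ms, checked in a pilot) alongside baseline-corrected late and overall means.

**Would a negative slope demonstrate perceived motion?** No, contrast or detail might explain it. She should add matched non-illusory controls and motion ratings before claiming that.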